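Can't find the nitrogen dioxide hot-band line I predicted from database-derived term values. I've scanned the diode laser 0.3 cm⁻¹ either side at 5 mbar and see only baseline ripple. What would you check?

I'd check the expected absorption depth first, because the line is most likely buried in that ripple. At room temperature, the bending level at 750 cm⁻¹ has about 2.6% of the ground-state population, and the two stretches have about 0.16% and 0.04%. Simulate the window for your path length at 5 mbar, including ordinary nitrogen dioxide lines, then record a catalogued line of similar strength nearby. If you can see that one, suspect your prediction. If you can only see much stronger ones, it's sensitivity.

For sensitivity, subtract an empty-cell scan and tilt or wedge whatever is causing the fringes. A fringe period of 0.05 cm⁻¹ means surfaces 10 cm apart in air, and finer fringes mean a longer gap. Then try wavelength modulation or a longer path. Warming to 370 K roughly doubles the bending level's relative population. Raising the pressure helps only up to a few tens of millibar, where broadening and dimerisation eat the gain.

For the prediction, use the same arithmetic to reproduce a listed line, ideally one sharing a level with yours. HITRAN's lower-state energy already includes vibration, and the upper energy is that plus the line position. Check that both term values share an energy zero, that you haven't confused N with J or mixed spin components, and that the transition obeys the band's selection rules. Spin splitting alone can exceed your window for some levels. Less likely, a correctly placed database line could carry the wrong upper rotational label and give you a neighbouring level's energy. Derive each term value from several lines without averaging, and if they differ by a rotational spacing, check the labels against the database's source list. If either value is calculated or extrapolated, widen the search to 1 or 2 cm⁻¹ either side in overlapping scans.

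If even strong known lines are missing, check the laser's wavelength with a wavemeter or reference gas, and look for mode hops with an etalon. Then refill the cell after conditioning it, since damp walls consume nitrogen dioxide.

Should it stay hidden, go for the band's strongest predicted lines that are clear of cold-band absorption. Several at the right spacings, all growing on warming, make a convincing assignment.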